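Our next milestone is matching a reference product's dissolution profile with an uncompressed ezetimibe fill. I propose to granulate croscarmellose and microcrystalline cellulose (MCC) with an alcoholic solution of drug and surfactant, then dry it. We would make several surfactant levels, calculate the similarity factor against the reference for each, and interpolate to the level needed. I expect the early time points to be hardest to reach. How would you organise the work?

Settle the order of addition before fitting anything. Every batch you propose dries ezetimibe with MCC, which makes this kind of fill slower than a dry blend. More surfactant doesn't recover the loss, so your interpolation could wrongly suggest that a match is out of reach. Good solubility and a largely amorphous drug would not warn you.

For each gram of ezetimibe, dissolve the drug with 750 mg of polyoxyl 40 hydrogenated castor oil in 5 mL of ethanol. Work this into 2.5 g of croscarmellose, hold at 40 °C for 24 hours, and sieve to 0.297–0.850 mm. Only then add 10 g of dry MCC. Expect early release to be about twice what your route gives.

Other labs see the opposite effect of drying with MCC in some formulations, so verify your ranking. Run this fill, an identically sieved batch dried all together, and a dry blend in triplicate, comparing them at 10 and 45 minutes.

Faster release doesn't itself establish similarity. Unless a simpler preparation is equally fast, take the MCC-last fill into full profiles against the reference and calculate the similarity factor from those.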